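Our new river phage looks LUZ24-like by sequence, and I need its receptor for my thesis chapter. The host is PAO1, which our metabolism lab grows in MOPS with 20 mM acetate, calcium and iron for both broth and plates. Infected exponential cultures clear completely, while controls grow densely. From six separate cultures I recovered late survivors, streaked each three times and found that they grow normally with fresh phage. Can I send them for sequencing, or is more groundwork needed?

Survivors point to a receptor only when the phage kills the sensitive cells around them. That requirement can fail for LUZ24-like phages in LB, where exponential PAO1 displays little of the polysaccharide Psl and ordinary cells escape. Your parent clears in acetate medium, and you purified and retested in it too, so go ahead without screening other media.

Sequence all six isolates together with the parent stock, and look for independent changes in a shared gene or pathway. The psl genes are plausible candidates, but examine the whole genome.

Then add phage to exponential cells at a multiplicity of 0.01 and titre what remains free after ten minutes. Expect the parent to bind most of it and receptor mutants to bind little. Supply an intact copy of the candidate gene, which should restore adsorption and plaquing. Carry out all of this in your usual medium.

The evidence on media covers few phages and is mixed between laboratories, so include the parent in every assay to check that it remains sensitive.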